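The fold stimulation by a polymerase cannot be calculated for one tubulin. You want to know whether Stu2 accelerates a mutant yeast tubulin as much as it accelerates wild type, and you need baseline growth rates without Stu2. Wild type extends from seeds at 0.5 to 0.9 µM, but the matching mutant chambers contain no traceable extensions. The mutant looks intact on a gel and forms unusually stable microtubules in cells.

Standard loadings may drive this mutant to assemble away from the seeds, so repeating them is unlikely to help. Recover the baseline by stepping pure mutant down to about 0.1 µM. If it grows only below the wild-type range, compare the slopes of rate against concentration, and measure stimulation within each protein's usable range.

If no step works, test a 1:1 mixture against wild type at identical totals, confirming that the wild-type portion alone gives no growth. Evidence for this remedy is sparse, so replicate it. Any resulting stimulation value describes only the mixture.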